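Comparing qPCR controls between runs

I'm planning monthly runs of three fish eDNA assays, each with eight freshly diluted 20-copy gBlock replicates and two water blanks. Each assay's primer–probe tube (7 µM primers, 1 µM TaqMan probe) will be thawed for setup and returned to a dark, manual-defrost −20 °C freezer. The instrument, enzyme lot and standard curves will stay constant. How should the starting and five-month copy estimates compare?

The useful comparison is between possible reagent drift and the noise already present at 20 copies. Poisson sampling gives each well a standard deviation of about 4.5 copies, or 22%. The mean of eight wells therefore varies by about 8%, and the difference between two monthly means by about 11%. Fresh dilution and small run offsets add to this: against a fixed curve, a shift of 0.2 cycles changes the estimate by about 15%.

The main candidate for drift is the five or six thaws of each primer and probe tube. Short DNA oligonucleotides tolerate this well, micromolar stocks lose a negligible fraction to tube walls, and a manual-defrost freezer avoids warming cycles. Assuming a tenfold dilution into a reaction of roughly 15 µL, each well receives about six trillion molecules of each primer and nearly a trillion probes. Losing a few percent would leave both in ample supply until the signal crosses the threshold.

Probe damage could also reduce fluorescence or raise background. However, even a 10% loss of signal would delay threshold crossing by only about 0.15 cycles. A twofold bias would require losing roughly half the usable signal, which is implausible after dark storage and a few hours of total bench exposure. The template is diluted afresh each time, so it does not spend months at a vulnerable low concentration.

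The starting and five-month estimates should be essentially the same for all three assays, averaging near 20 copies if the original calibration is accurate, with no systematic decline. All eight replicates should normally amplify and the blanks should remain negative. Individual wells at roughly 10 to 30 copies, and monthly means differing by roughly 10 to 30% in either direction, would be ordinary variation.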